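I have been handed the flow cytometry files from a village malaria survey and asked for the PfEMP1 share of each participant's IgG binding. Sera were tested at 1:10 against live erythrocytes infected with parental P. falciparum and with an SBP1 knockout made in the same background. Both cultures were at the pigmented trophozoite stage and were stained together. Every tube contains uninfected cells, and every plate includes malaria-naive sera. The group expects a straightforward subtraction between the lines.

Before subtracting, I need to decide whether the comparison line could still have PfEMP1 on its surface. That is a concern with var promoter knock-downs, where suppression appears incomplete and around half of the remaining binding may be to PfEMP1. With such a line I would want a baseline stripped with 10 µg/mL trypsin, a dose that reportedly leaves RIFINs alone.

These files come from a matched SBP1 knockout, however. It lacks a protein needed to traffic PfEMP1 to the red cell surface, so it already provides the baseline that mild digestion is meant to approximate. I have no reason to request a trypsin run. The subtraction the group expects is right, and I will do it as follows.

1. I will gate infected and uninfected cells in each tube and subtract the uninfected geometric mean fluorescence from the infected value. This removes binding to the red cells themselves.
2. I will keep sera whose parental signal is above the naive mean plus three standard deviations, because fractions calculated from unreactive sera would mostly be noise.
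3. I will subtract each line's own naive mean from its signals.
4. I will call the corrected parental value P and the corrected knockout value T.
5. For every retained participant, I will report **(P − T)/P as the PfEMP1 fraction and T/P as the fraction for other antigens**.

The cultures were matched for stage and stained together, so I can compare their signals directly. I will list the unreactive sera separately so that the group can see who was left out.

My summary needs two ordinary qualifications. Deleting SBP1 might affect other surface antigens as well, which would make the PfEMP1 share somewhat high. Also, the remainder combines every other target, so I will not label it as RIFIN or STEVOR binding. Neither point changes the calculation, and I can start with the files I have.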